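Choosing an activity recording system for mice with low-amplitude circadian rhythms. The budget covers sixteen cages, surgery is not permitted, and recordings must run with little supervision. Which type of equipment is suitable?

Passive infrared (PIR) motion sensors, one above each home cage, are the best fit. They are inexpensive, need no surgery, and run for weeks with no moving parts to jam. They also avoid a drawback of wheels, since running can strengthen some weak rhythms, while a poor runner can look arrhythmic despite a working clock. Mice lacking Bmal1 in AVP neurons can even lose their wheel rhythm in prolonged darkness, though they usually stay weakly rhythmic under PIR. This may not hold in every colony, so check your line on both before comparing across assays.

A commercial system, such as ClockLab with infrared sensors, is easiest to maintain. The open-source COMPASS design is cheaper if someone can assemble it. I would set up either as follows.

1. House mice singly in ventilated, light-tight cabinets, with opaque dividers and genotypes mixed across shelves.
2. Mount sensors at a uniform height above wire lids, clear of the food hopper. PIR cannot see through ordinary cage plastic or filter tops.
3. Provide equal amounts of nesting material and avoid roofed shelters, which hide movement.
4. Allow a week of acclimation, then record in one-minute bins for 7 to 14 days in a 12:12 light cycle and about four weeks in darkness, since weak rhythms can fade late.
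5. Log light and temperature, add battery backup, and disable automatic computer restarts. Remote access to the actograms is a useful addition to daily welfare checks.
6. Compare periodogram power and fragmentation, because onsets are unreliable in weak rhythms. Score equal early and late windows separately.

Beam-break frames are better if you also need distance traveled or must record through closed, ventilated cages, although they cost more. Video tracking under infrared light suits detailed behavior but needs more storage and analysis. Choose wheels mainly when you must match earlier wheel data.

Before buying all sixteen, try two sensors for a week, one over a wild-type mouse and one over an adjacent empty cage. The first should show a clear rhythm and the second almost no counts.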